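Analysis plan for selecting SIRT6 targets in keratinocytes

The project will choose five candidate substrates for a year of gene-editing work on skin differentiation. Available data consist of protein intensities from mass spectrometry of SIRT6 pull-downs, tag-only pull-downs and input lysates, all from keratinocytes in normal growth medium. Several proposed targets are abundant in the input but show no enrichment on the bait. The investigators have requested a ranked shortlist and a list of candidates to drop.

No candidate will be dropped on the existing data. A substrate that is efficiently deacylated in cells may reach the beads as poorly binding product, so the present ranking could penalize the very proteins we want. Input abundance cannot reveal this, and inhibition during extraction cannot reverse it.

We will first generate matched cultures given either vehicle or 10 mM nicotinamide for the 24 hours preceding lysis. Because support for this treatment is qualitative and confined to one enzyme and substrate, a pilot will check viability, candidate abundance and several acyl modifications, and the exposure will be revised accordingly. Both lysates will then be applied to bait and tag-only resin without added NAD⁺.

For each protein and condition, we will calculate capture as (bait intensity − tag-only intensity) / that condition's input intensity. Reproducible gains in capture accompanied by increased acylation will receive priority. Proteins captured equally in both conditions will remain possible acylation-independent partners, and those never captured will be marked unresolved.

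Since nicotinamide also inhibits other sirtuins, gene editing will begin only after purified SIRT6 has been shown to deacylate a shortlisted protein.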